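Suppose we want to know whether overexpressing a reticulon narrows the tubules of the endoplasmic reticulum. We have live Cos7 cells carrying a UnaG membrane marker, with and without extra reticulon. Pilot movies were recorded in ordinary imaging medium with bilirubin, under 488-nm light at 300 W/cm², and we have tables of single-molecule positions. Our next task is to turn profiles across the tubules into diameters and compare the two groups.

The usual approach is to fit those profiles directly, but dim flashes give uncertain positions, and that uncertainty broadens every tubule and can hide a real narrowing. In aerated medium, UnaG's bilirubin is photo-oxidized quickly, so flashes end early. Prolonged illumination may also have frozen the cells.

So we record again with oxygen scavenged, even though the cells are alive. We use phenol-red-free, high-glucose DMEM with 75 mM HEPES at pH 8 and 2% w/v glucose, freshly supplemented with 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3 µM bilirubin. UnaG still blinks, but stays on roughly five times longer, giving about 1,200 photons with exposures above 150 ms. Precision can approach 12 nm for immobilized molecules, although moving tubules will do worse.

The same buffer protects the cells, for which we keep illumination within 15 minutes. That does not guarantee normal physiology, so we restore growth medium and check movement and viability against unilluminated cells. Then we compare widths, using short time windows and similar localization precision in both groups.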